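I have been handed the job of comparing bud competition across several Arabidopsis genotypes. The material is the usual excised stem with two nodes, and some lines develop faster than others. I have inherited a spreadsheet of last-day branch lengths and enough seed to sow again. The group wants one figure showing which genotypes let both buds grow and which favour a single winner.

My first thought is to average longer length over combined length, the relative growth index. But what would 0.55 tell me? The buds might have grown together, or one might have suppressed the other until its own growth ended. I am tempted to dismiss that second history as rare, yet in some genotypes it is frequent enough to drag down the mean. Even fast lines can do it within ten days. I don't know whether ours do, and the spreadsheet cannot say.

So I will resow and take daily lengths. Each explant gets a plot of one bud against the other, with the days linked in order. I will tally diagonal paths as simultaneous growth, paths along an axis as dominance, and paths that leave an axis sharply for the diagonal as sequential growth. Those tallies will be my main figure.

I will calculate the index only where a bud exceeds about 2.5 mm/day, keeping percentage active, lag and maximum rate separate. One-node explants will tell me whether branches also stop early without a rival.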